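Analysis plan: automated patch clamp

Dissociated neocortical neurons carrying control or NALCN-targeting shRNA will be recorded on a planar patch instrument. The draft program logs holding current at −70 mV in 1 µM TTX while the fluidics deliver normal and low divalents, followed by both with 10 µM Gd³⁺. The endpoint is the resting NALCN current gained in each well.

The draft samples only −70 mV, where an outward current, also recruited by low divalents and blocked by Gd³⁺, can offset NALCN. Control wells could then resemble knockdown wells, and extra plates would not correct the bias.

We will therefore add 50 ms pulses from −100 to −50 mV in 10 mV increments, disable automatic leak correction, and average the closing 5 ms. Each well's D(V) will be its divalent response before Gd³⁺ minus its response afterward.

The endpoint will be 0.7 × D(−100), which rescales the least contaminated reading for a reversal of 0 mV. Measured D(−70) will accompany it. Wells lacking a negative-end plateau in D(V)/V will be marked unresolved and pulsed further negative. Because evidence for the outward current is limited, we will accept direct readings if D(V) extrapolates linearly to the origin.

The endpoint is approximate and sets no upper bound. Hyperpolarization can lower NALCN conductance in cell lines, so scaling could fall almost threefold short. We will flag decaying inward currents and use knockdown wells to assess inflation by other channels.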